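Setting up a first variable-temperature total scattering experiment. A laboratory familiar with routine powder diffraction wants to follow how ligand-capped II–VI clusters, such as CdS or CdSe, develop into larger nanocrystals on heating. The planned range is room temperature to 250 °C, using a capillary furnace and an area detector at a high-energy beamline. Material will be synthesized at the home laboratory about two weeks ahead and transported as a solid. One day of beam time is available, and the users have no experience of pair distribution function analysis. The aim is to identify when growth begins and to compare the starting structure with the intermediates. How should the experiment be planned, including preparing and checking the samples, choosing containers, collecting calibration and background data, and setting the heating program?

I'd run one quick survey ramp, then use fresh capillaries for slower measurements around the growth onset. Agree the plan and cadmium handling with the beamline scientist early.

1. Make 50 to 100 mg, wash out excess precursor and dry under vacuum. For CdS magic-size clusters, prefer phenylacetate ligands, since washing oleate-capped ones can create larger dots before you ever heat them. This varies between labs, so check for new long-wavelength absorption after each wash. Check absorption and powder diffraction, then repeat before travelling. Store dark and under nitrogen at a controlled temperature. Cold slows growth but can switch the CdS isomer, so recheck absorption on arrival.
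2. Heat test portions at home and check their absorption to bracket the onset. Thermogravimetry will reveal trapped solvent.
3. Use 1 mm thin-walled borosilicate or silica capillaries, since polyimide with clay seals poorly when hot. Load under nitrogen, test sealed tubes at 250 °C behind a shield, and bring spares. Ligands melt, so check for sample movement.
4. Request 60 keV or higher and a usable Qmax of at least 20 Å⁻¹. Measure ceria for geometry and nickel for instrumental damping, repeating after detector moves.
5. Collect darks, air, ligand and matching empty capillaries, including hot backgrounds. Check temperature at the sample position.
6. Measure ten minutes at room temperature, comparing frames for beam damage. Survey at 5 °C per minute with 30 second frames, then cross the onset in 10 °C steps with ten minute holds. Remeasure after cooling.

Allow three hours for setup, and practise PDFgetX3 beforehand. Growth appears as peaks extending to larger r, whereas thermal motion broadens them. In CdS, changes at 5 to 17 Å near 50 °C may just be isomer switching. If intermediates pass too quickly, hold just below the onset.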